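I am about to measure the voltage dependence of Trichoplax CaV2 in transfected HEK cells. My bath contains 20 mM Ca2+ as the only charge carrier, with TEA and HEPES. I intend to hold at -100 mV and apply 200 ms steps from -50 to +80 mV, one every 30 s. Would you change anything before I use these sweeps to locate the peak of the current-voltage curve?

Run it as written. This channel causes trouble when Ba2+ carries the current: responses then dwindle over successive pulses despite minute-long rests, and each step needs a 50 ms prepulse to -200 mV. Your carrier is Ca2+, whose currents are stable at 30 s intervals, so that prepulse would only add stress to the seal.

Collect the ascending series, monitoring leak and series resistance as usual. Subtract the leak, plot each sweep's peak against voltage, and read off the largest inward current, which should lie near +20 mV.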